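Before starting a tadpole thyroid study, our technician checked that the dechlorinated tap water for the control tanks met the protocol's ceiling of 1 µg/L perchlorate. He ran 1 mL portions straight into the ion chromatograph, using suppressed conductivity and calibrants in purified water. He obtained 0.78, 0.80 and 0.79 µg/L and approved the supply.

That water may exceed the ceiling. Ordinary tap-water anions distort the perchlorate peak and can lower such readings by 30–50%, however well they repeat. Larger injections and lower concentrations make it worse. Findings vary between labs, so he should test this by spiking similar perchlorate-free water at 1 µg/L and injecting 1 mL. Dividing its response by that of an equal purified-water standard gives the recovery. He should then divide 0.79 by that recovery, and treat anything above 1 as a probable exceedance until mass spectrometry confirms it.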